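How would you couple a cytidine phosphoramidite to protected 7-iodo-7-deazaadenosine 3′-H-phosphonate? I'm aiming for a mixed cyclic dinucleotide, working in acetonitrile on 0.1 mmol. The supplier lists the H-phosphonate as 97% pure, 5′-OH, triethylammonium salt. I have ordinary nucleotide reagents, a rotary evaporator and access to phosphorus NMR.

Buying something already deprotected means that it misses your own deprotection mixture. Reagents carried over from one stage can quietly enable the next, so a cleaner starting material sometimes performs worse.

Here you'd miss dichloroacetic acid and pyridine, which probably both change the salt form and supply the activator. Straight from the bottle, this compound is barely soluble in acetonitrile. You'd waste amidite on a poor coupling that more pyridinium trifluoroacetate or a switch to ethylthiotetrazole won't mend.

Use the acid treatment anyway: with no DMT to cleave, it still improves dissolution and coupling. Stir the salt for 10 minutes in 1.2 mL of dichloromethane with 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane. Add 145 µL of pyridine, concentrate, and co-evaporate three times with dry acetonitrile. Don't purify. Check that it dissolves in 0.25 mL of acetonitrile, then add 0.13 mmol of amidite in another 0.75 mL and stir for 10 minutes with no further activator.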